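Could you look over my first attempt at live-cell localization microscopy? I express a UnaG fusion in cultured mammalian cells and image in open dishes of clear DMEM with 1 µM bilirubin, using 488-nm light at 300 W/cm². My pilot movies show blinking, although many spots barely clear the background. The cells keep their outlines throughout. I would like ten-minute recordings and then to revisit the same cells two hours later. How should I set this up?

The biggest improvement will come from scavenging oxygen while keeping bilirubin present. An open dish seems kinder, and UnaG does switch off by photo-oxidation, but air makes that happen roughly five times faster, costing you photons. Prolonged illumination can also freeze unprotected cells without changing their outlines.

Make phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8, which counters the acid the enzyme generates. At the microscope, add glucose oxidase to 560 µg/mL, catalase to 400 µg/mL and bilirubin to 0.3–1 µM. Use a generous volume. Blinking will persist, with counts settling at around half their starting level. If spots overlap, reduce bilirubin first.

Keep your present intensity, stay within 15 minutes, and then restore growth medium. You can expect survival beyond three hours, probably because fewer reactive oxygen species form.

That expectation rests on one cell line and does not guarantee normal physiology. Follow movement, shape and viability staining in lit and unlit cells, and confirm that the enzymes raise photon counts. Oxygen-dependent processes may need another approach.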